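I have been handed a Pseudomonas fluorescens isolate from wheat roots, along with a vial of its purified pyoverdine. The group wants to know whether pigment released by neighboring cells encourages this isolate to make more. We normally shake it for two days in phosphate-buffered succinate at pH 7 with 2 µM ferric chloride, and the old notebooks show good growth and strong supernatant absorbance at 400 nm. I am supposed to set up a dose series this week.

What I need first is an untreated culture that grows while making almost no pigment. Ours is already iron-limited and producing heavily. Added pyoverdine would deliver iron and ease that limitation, so I could see a decrease even if it is an inducer.

I will therefore supply iron as fresh ferrous sulfate. Fe(II) oxidizes in air, yet 2 µM can keep synthesis repressed through two shaken days without a chelator. That change of baseline can reverse my answer.

1. I will make iron-free, phosphate-buffered medium with 4 g/L succinic acid at pH 7, using acid-washed glassware.
2. I will add pyoverdine at 0, 1, 3 and 10 µM to replicate flasks. It goes in first so that it can bind iron before precipitation occurs.
3. I will dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm, and promptly add 2 mL per liter. A parallel series gets 2 µM ferric chloride.
4. I will inoculate lightly and shake for two days at room temperature.
5. I will read supernatants in a 1 cm cuvette. Net synthesis in µM is A400/0.019 minus the added dose.

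The evidence for this salt difference comes from one P. putida strain in one medium, so I must confirm that my ferrous control grows and stays nearly pigment-free. If it does not, I will titrate iron to the lowest repressing level.

Could the supplement simply be withholding iron? Binding is one-to-one, so my 1 µM dose leaves about 1 µM iron over. If that much iron alone represses synthesis, induction at this dose argues against sequestration.

To control for iron delivery, I will try a foreign pyoverdine, provided I can show that it supports growth of a mutant lacking our isolate's own pyoverdine receptor. An unusable one would induce through starvation.

A stronger response to the native molecule would fit receptor-mediated feedback without proving it. Nothing here will tell me whether the iron stays ferrous.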